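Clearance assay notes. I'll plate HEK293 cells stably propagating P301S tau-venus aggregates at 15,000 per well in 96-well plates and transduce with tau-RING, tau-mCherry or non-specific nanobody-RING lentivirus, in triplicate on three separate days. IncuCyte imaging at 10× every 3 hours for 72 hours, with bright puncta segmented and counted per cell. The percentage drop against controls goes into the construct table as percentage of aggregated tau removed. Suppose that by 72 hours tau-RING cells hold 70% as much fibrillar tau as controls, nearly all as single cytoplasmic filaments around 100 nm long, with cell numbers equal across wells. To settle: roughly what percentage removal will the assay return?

The true removal is 30%, since 70% of the fibrillar tau remains. The count will match that only if the remaining material still registers as puncta, so the question is whether a single 100 nm filament can be seen.

At 10×, pixels are roughly a micrometre across, about ten times the filament's length. An object that small can still be detected if it is bright and isolated. At 0.47 nm per layer, however, each filament holds only a few hundred tau-venus molecules, whereas the inclusions being segmented hold orders of magnitude more. Each former inclusion therefore yields a great many dim filaments, spread through the cytoplasm and overlapping with soluble tau-venus. They will appear as diffuse fluorescence and fall below a threshold set for bright puncta.

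Nearly all the fibrillar tau in the tau-RING cells is in this form, so their count will approach background, while both controls keep their inclusions. Equal cell numbers rule out cell loss, but neither normalising per cell nor repeating on three days recovers objects that the imaging misses. Short filaments may also still seed, so these cells cannot be assumed to be cured.

The table column should be relabelled "reduction in visible puncta per cell". To report removal, I need to measure sarkosyl-insoluble tau by immunoblot from equal cell numbers, with ultracentrifugation hard enough to pellet short filaments and a check of the supernatant. Adding lysates to fresh reporter cells will show separately how much seeding activity survives.

The assay will return roughly 90–100% apparent removal, with the exact figure depending on residual inclusions and background, when only 30% of the aggregated tau has actually gone.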